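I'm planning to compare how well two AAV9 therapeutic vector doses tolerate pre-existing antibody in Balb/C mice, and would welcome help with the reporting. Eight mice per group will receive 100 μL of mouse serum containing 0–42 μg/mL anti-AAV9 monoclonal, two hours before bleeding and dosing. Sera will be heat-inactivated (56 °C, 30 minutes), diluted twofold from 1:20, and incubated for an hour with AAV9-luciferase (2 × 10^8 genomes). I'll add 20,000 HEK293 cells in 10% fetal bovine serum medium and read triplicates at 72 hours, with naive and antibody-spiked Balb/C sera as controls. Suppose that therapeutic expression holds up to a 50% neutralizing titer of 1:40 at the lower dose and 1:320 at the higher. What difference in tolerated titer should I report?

Report that the higher dose tolerated an approximately eightfold higher neutralizing titer, 1:320 against 1:40, which is three twofold dilution steps.

The comparison is sound because both dose groups receive the same monoclonal antibody, are bled at the time of dosing, and are measured in the same assay. Using the measured titers also accounts for dilution of the injected antibody in each animal. A single dilution step could reflect ordinary assay variation, but three steps, with eight mice per group and triplicate wells, are well beyond that.

Serum components other than antibody can affect AAV transduction, so the same antibody concentration could give different titers in mouse and human serum. To distort your ratio, however, the background would have to act substantially differently at the two endpoints. All your samples are heat-inactivated Balb/C serum, and your naive and spiked controls will reveal any appreciable inhibition or enhancement across the dilutions. A species difference would matter for setting a patient cutoff, but it does not affect this comparison of two doses in mice.

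Give both vector doses in genomes per kilogram, state your criterion for preserved expression, and plot each animal's expression against its titer, relative to antibody-free controls at the same dose. Include the assay's vector input, cell number and dilution convention, since absolute titers depend on them. Also give the first titer at which expression failed for each dose, because twofold dilutions locate each limit only to about one step. If 1:320 was the highest titer reached, describe that limit as at least 1:320.

A suitable sentence would be: "In passively immunized Balb/C mice, therapeutic expression was maintained up to a 50% neutralizing titer of 1:40 at the lower dose and 1:320 at the higher dose, an approximately eightfold difference."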